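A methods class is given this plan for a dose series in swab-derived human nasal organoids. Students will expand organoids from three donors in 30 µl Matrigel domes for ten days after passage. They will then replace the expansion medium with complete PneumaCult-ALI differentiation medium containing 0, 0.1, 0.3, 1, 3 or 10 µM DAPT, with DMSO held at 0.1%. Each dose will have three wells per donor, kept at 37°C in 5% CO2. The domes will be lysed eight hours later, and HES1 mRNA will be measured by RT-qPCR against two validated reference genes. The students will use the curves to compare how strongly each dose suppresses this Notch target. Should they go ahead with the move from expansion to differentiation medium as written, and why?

The main concern is that changing medium could itself alter HES1, since fresh nutrients and the withdrawal of expansion factors can both affect its expression. However, every well undergoes the same change, including the vehicle wells, and all are lysed at eight hours. Differences from vehicle within a donor therefore reflect DAPT acting in that medium. Solvent cannot explain a dose trend either, because DMSO is constant.

Eight hours is far too short for mucociliary differentiation, but the measurement does not require it. DAPT blocks the gamma-secretase cleavage that activates Notch, and HES1 mRNA is short-lived, so suppression should appear within hours. The early harvest also leaves little time for shifts in cell composition to confuse the result.

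The medium's name might suggest that an air-liquid interface is needed. Yet Notch signalling depends on contact between neighbouring cells, which submerged organoids retain. Nor should the Matrigel be a serious barrier, because a small molecule can diffuse through a 30 µl dome well within the exposure.

The switch could matter if it lowered HES1 so far that little remained to suppress. Nothing stated points to that, as airway epithelium continues to use Notch during differentiation to specify secretory cells. Some HES1 expression may be independent of Notch, but this would raise the lower plateau without invalidating the comparison. The two validated reference genes handle differences in material between domes, and three donors allow the consistency of the response to be seen.

The students should go ahead with the medium change as written. HES1 is expected to fall with increasing DAPT relative to each donor's vehicle wells, probably levelling off in the low micromolar range. Confidence in the design and the direction of the effect is high, although the midpoint and depth of suppression are less predictable.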